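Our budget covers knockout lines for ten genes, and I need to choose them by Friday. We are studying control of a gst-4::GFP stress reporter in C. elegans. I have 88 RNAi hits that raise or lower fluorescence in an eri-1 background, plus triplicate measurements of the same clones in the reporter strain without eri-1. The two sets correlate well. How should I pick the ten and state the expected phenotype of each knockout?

Most people would average the two scores and take the top ten. That cancels out any gene with a strong effect in opposite directions, and your good correlation could conceal several. Alongside many weakened hits, allow for a few real reversals, because eri-1 changes both how far a product is depleted and which tissues respond. The evidence is narrow and does not cover your reporter, so check your own table.

Before Friday, compute log2(RNAi/empty vector) separately for each background, with two-sided confidence intervals. Rank the genes that agree by their wild-type effect, and provisionally predict that direction for their knockouts. Make a second list of genes whose intervals fall on opposite sides of zero, and hold back a slot or two for them.

Repeat those side by side at matched stages, looking for sick or undersized animals. Next, titrate each clone with empty-vector bacteria in eri-1. If milder silencing gives the wild-type direction, depth probably matters, and a null might resemble the eri-1 result. If it does not, compare gut-restricted and neuronal RNAi. Leave these genes' regulatory signs open until you have measured the mutants.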